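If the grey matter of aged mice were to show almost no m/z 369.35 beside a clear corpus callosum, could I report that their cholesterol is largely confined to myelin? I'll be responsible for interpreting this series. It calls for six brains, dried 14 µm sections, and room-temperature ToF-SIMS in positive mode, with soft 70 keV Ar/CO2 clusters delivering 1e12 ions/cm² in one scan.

I would be arguing from an absence, trusting that a delicate method must reveal whatever is there. But molecules also go unseen by staying on the surface or leaving uncharged. A technique can do little harm and still detect very little within its allotted exposure.

Ar/CO2 can produce nearly empty grey matter in ordinary brain, where every cell membrane contains cholesterol. My supposed image would therefore suggest poor sensitivity or matrix suppression, and I'd risk attributing an instrumental effect to age.

I couldn't make the claim, because soft desorption is no assurance of high counts. Under these conditions 40 keV C60 breaks more cholesterol and still returns more m/z 369, maybe by removing more material. It wouldn't be a decisive check, however, since its grey-matter results vary among labs. I'll ask to begin with water clusters, roughly 20,000 molecules at 70 keV, which also seem less prone to matrix effects. As rankings from films or negative mode needn't transfer, I'll confirm on spare brain at matched dose, with five areas each in cortex and callosum. I'll interpret the contrast only after comparing their ratio with independently measured concentrations.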